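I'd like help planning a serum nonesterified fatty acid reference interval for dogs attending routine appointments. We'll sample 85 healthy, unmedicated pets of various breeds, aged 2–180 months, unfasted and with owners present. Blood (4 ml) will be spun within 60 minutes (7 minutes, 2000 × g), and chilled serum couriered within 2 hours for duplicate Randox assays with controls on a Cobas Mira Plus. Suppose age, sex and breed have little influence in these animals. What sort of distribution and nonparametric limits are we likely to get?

The Randox assay enzymatically measures circulating nonesterified fatty acids, which come mainly from fat stores. Insulin suppresses their release after a meal, while fasting and adrenaline increase it. Concentrations therefore have a floor near zero but can rise severalfold in hungry or excited dogs. Your prompt separation and chilling should keep lipolysis in the tube small.

Variable time since feeding will widen the spread and lower the centre relative to fasted dogs. That would be a distortion if you intended to interpret fasted samples against these limits. Your target, however, is dogs arriving for routine appointments, whose meal times vary in the same way, so this variation belongs in the interval.

Expect a single-peaked, right-skewed distribution that looks more symmetrical after log transformation. As rough estimates, the median might be 0.4–0.6 mmol/l, with a lower limit around 0.1–0.2 and an upper limit around 1.2–1.6 mmol/l.

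With 85 dogs, the 2.5th and 97.5th percentiles fall at ranks 2.15 and 83.85, close to your second-lowest and second-highest results. The upper limit will be less precise because observations are sparse in that tail. Use bootstrapping for approximate 90% confidence intervals, as the standard rank method needs about 120 animals. Given little influence of age, sex or breed, report one pooled interval for healthy, unfasted dogs at routine visits.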